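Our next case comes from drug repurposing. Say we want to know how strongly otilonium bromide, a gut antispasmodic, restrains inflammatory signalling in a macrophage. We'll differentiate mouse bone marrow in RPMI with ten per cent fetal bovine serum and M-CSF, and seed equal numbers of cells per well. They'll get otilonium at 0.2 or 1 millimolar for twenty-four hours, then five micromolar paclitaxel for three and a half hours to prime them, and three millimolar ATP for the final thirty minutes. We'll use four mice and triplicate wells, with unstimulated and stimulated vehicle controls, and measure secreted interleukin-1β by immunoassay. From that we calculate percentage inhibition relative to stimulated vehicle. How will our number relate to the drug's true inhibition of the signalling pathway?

Dividing by stimulated vehicle assumes that both sets of wells contain equally many functioning macrophages when stimulation begins. Equal seeding ensures that only before the day of drug exposure.

Otilonium has a permanently charged head and a long hydrophobic tail, much like a cationic detergent. Such compounds commonly damage cells at roughly tens of micromolar, whereas these doses are 200 and 1,000 micromolar. Ten per cent serum supplies only roughly 40 micromolar albumin, which is unlikely to bind enough to protect them. Extensive killing is therefore likely, and it does not cancel against vehicle. With 20% survival, completely normal signalling in the survivors would read as 80% inhibition.

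Leakage from dying cells is unlikely to offset this, because cells killed before priming contain little pro-interleukin-1β. Neither vehicle control would expose the loss.

The calculated number will most likely overstate pathway inhibition, possibly approaching 100% with no specific effect at all. The drug should be titrated down through the low micromolar range, with viable cells measured before ATP addition, since ATP itself triggers death in primed macrophages. Inhibition should be reported only at concentrations that preserve viability.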